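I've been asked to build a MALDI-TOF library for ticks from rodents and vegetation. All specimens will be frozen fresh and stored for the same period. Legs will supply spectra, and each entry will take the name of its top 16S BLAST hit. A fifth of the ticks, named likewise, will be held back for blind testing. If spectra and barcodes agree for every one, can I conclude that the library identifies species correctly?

Most people would ask whether preservation distorts the spectra, but storage will be uniform throughout.

I'm more concerned that the library and its answer key get their names from the same source. Two methods calibrated on one authority will agree even where that authority is wrong. A mistaken reference is particularly hard to see when the correct alternative has no record of its own.

For me the authority is the public database, and there is a known trap for rodent ticks. *Ixodes acuminatus* matches the 16S region of JN248424.2 at 100%, yet that complete mitogenome is labelled *I. ricinus*. I could file *I. acuminatus* spectra under *I. ricinus*, misname the test ticks identically, and score full marks. I would have shown only consistency, and later users would overreport the main Lyme vector.

The names must be secured before any spectra are entered. I'll list the species plausible for our hosts and area, check their coverage for each marker, and collect several independent sequences apiece, using our own keyed vouchers where needed. Next comes a bootstrapped maximum-likelihood tree of the exact 16S amplicon. Any reference that fails to join independently identified members of its species is suspended, however long it is. Both library and test ticks must then have matching morphology, COI and audited 16S. Those that don't will be kept as provisional vouchers, outside the library.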